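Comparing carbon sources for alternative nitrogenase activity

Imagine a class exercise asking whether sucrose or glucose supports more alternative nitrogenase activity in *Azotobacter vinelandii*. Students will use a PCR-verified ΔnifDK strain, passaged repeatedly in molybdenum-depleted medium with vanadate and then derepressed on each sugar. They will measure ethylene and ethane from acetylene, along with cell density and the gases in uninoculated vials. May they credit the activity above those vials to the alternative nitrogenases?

They may, because the alternative enzymes are the only nitrogenases this strain can make.

The assignment becomes unsafe when Mo-starved cells still possess NifDK. With vanadate in depleted medium, a mutant that retains NifDK but lacks the Vnf and Anf enzymes roughly matches its parent in both gases. Such a mutant cannot be presumed blank, and ethane cannot stand as the sole evidence for an alternative enzyme. The class strain has the opposite deletion. With no NifDK available to contribute, its genotype supplies the evidence that ethane alone would not.

Students should calibrate each gas, deduct the amounts in the uninoculated vials, and express the remainder per unit time and cell density. Ethane will be a small peak, around one percent of the ethylene, so ethylene is the more convenient measure for comparing sugars. Anyone who sees no ethane should check the instrument's sensitivity before calling it absent.

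The exercise can proceed with its existing controls, and the corrected rates should be reported as alternative nitrogenase activity on each sugar.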